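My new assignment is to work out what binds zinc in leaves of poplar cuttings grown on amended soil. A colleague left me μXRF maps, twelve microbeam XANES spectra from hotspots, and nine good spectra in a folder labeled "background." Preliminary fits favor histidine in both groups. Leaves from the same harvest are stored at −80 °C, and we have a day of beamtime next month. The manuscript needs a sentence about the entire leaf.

Most people would overlay the two groups, see them agree, and write that histidine dominates throughout. But why are those background spectra so good? They may come from cells with a fair amount of zinc. The truly dilute tissue would then be unmeasured, and its large volume could hold most of the metal. Another nine such points would leave me equally ignorant.

The beamtime therefore goes first to bulk XANES of the stored leaves, which I will compare with the hotspots. They must stay frozen throughout so that vacuolar acids cannot mix with the zinc. That spectrum decides the manuscript's sentence.

Beforehand, I can find all twenty-one points on the intensity histogram, adjusting for thicker veins, and rename them high, moderate or low. If the low class is empty, I will fill it using longer counts or a wider beam.

I also want the share of zinc that my points represent. On a typical map, I will total the background-subtracted counts of pixels within the sampled intensity range and divide by the total for all pixels, giving w. With histidine fractions f in that range and f_rest outside it, f_bulk = w × f + (1 − w) × f_rest. Supposing w is 0.2 and f is 0.7, histidine could account for 14% to 94% of leaf zinc.

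All fits will share their standards and calibration. Histidine should show a lower, broader white line than malate and an edge about 1 eV earlier, while "malate" could include citrate or hydrated zinc. EXAFS offers a cross-check, with Zn–O/N distances near 1.96–2.03 Å for tetrahedral sites and 2.06–2.12 Å for octahedral ones.

Finally, I will fit the bulk as a blend of the microbeam spectra. A poor match suggests missed zinc or a preparation effect. The available evidence is too thin to separate those confidently, so I would also try a broad beam on an unground leaf.

Should the bulk run fail, I will describe the measured spots and their loading, and state that whole-leaf speciation is unresolved.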